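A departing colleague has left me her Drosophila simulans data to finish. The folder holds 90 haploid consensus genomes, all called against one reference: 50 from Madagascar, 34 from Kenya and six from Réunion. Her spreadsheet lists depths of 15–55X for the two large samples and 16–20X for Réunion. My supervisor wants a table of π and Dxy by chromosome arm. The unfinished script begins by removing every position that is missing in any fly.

That first command has to go. With 90 flies able to veto a site, and variable sites the likeliest to be uncalled, I'd be measuring mostly conserved, reference-like DNA. It could also conceal my real worry, which is that thin sequencing shrinks distances.

So I'll control depth through which flies enter the table. After masking each separately, I'll count pairwise mismatches and divide by every base both flies have. I need plots of depth against distance to the reference and to a fixed panel with no special affinity to any of the three places. Wherever those flatten becomes my threshold. Flies above it supply the per-arm averages, within localities for π and across them for Dxy, gaps and all.

Réunion probably won't qualify. Its entry would then be π(Réunion)/π(Madagascar flies near 16–20X), over shared regions, clearly labeled as relative.

Before sending anything, I'll replot the retained flies to see whether the leftover slope could account for a Kenya–Madagascar difference, and correct from the fitted curve if so.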